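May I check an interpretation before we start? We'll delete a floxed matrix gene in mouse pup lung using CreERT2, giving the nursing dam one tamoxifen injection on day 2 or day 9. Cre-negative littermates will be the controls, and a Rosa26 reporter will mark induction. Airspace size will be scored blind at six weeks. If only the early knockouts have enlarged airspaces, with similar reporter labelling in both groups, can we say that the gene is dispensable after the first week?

The obvious objection is that tamoxifen itself disturbs lung development, but your Cre-negative pups drink the same milk and control for that.

What concerns me is that moving the treatment date may alter two things: the stage at which the tissue loses a function, and how much of the tissue loses it. Either can soften a phenotype, and a proxy can't separate them unless it follows the real target.

Kidney Pkd1 gives reason for caution. After one maternal injection, its measured deletion is something like 30% at day 2 but only 1 to 2% around day 9, a much greater drop than growth predicts. The mechanism is unknown, and Rosa26 reporters can show no age effect. Your lung gene may behave differently, but if it follows Pkd1, the late lungs would look healthy because nearly every cell still had the gene. You would be announcing a developmental window without having tested for one.

Make the claim only if deletion at your own locus is comparable. Measure it in lung for both induction days, across several litters, with uninduced samples for background. An inside-to-outside copy ratio can read low when the excised piece remains as a circle, so verify both ages with a calibrated junction assay. Design the late measurement for about 1%, collecting at least 100 positive droplets. If deletion differs, pilot repeated doses or direct pup injection, and measure again before comparing airspaces.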